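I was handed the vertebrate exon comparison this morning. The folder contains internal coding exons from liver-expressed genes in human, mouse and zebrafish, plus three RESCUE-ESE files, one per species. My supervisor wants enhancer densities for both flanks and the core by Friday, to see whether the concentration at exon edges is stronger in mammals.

Above all, I need to check each file against what its species' exon edges actually prefer. Otherwise a skewed fish list could hand me a false mammalian innovation, even after normalising to the core.

I'll cut exons to complete codons, split them in half, and get slopes of amino acid frequency on distance for codons 2 to 34. Leucine, serine and arginine each become two codon blocks. Then I'll count codons in every frame of the hexamers, subtract the mean from random sets at genomic codon frequencies, and divide by their standard deviation. Spearman's correlation between those scores and the slopes ought to be negative.

I also need A and C content, with shared and unshared motifs kept apart. I expect trouble from zebrafish, whose unshared hexamers lean towards C where verified enhancers often lean towards A.

If its sign is reversed but its slopes track the mammals', I'll retest the human list and the small shared set, then run both throughout. Neither is proven in fish. The leftover motifs get their own table, since they might serve weak splice sites.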